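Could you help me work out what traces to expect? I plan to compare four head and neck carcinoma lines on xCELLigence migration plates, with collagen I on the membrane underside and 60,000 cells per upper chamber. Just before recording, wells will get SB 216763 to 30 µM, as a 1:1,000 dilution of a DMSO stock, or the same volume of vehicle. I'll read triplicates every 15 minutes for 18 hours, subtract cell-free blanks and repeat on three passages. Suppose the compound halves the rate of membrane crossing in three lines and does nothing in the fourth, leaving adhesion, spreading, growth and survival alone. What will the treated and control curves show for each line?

I picture a cell just detached, rinsed and dropped into the upper chamber. It settles over roughly half an hour, grips the membrane and finds a pore. The electrodes are on the underside, so it stays invisible until it squeezes through and spreads on the collagen. The inhibitor should enter much faster than that journey takes, so nearly every cell I record will have crossed under treatment.

Would the DMSO change its movement? It can, particularly at around 1% and above, but this cell meets only 0.1%, which carcinoma lines generally tolerate well. Its control neighbour meets the same amount for the same time. To create or hide a twofold difference, the solvent would need a strong interaction with the drug, which I think is unlikely at this dose.

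Once underneath, the cell keeps contributing impedance and may divide. With adhesion, spreading and growth unchanged, each arrival counts equally in both groups, so the signal should track accumulated crossings. Could later arrivals find the surface crowded, or the pool above run low? With 60,000 cells, a very motile line could reach that point within 18 hours. That would narrow the late gap, but it would leave the earlier difference in slope visible.

I therefore expect all blank-subtracted traces to start near zero and rise after a lag, roughly one to a few hours depending on the line. In the three responsive lines, treated curves will climb at about half the control slope and sit at about half the control cell index while the response is proportional, catching up somewhat if controls plateau. In the fourth, treated and vehicle curves will overlap throughout. Absolute heights will differ between lines, so I would compare each with its own vehicle over the rising phase.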